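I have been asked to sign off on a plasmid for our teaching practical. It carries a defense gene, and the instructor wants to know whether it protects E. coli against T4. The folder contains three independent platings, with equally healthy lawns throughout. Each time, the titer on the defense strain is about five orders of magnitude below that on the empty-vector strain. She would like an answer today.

Could these counts be misleading me? They can miss a defense that lowers the progeny per infection while still letting plaques appear. That is why I would measure multiplication in broth before calling a gene weak or inactive, or ranking it against relatives. Here, though, the titer falls about a hundred thousandfold, and the only question is whether the gene protects. Any additional hidden protection would leave my answer unchanged. I will divide the defended titer by the control titer, report the mean and spread, and approve the plasmid.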